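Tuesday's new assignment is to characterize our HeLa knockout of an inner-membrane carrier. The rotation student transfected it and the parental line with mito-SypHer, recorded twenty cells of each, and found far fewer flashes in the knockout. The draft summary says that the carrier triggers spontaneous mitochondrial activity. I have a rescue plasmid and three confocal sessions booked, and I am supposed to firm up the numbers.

More of the same movies will not justify the word "triggers." SypHer shows me the pH response to a transient depolarization. Its flash rate is the depolarization rate multiplied by coupling, the share of depolarizations that yield a flash. Our knockout might be firing as often as ever with very poor coupling. A separate TMRM dish would not show which drops flashed, so I need both signals from the same mitochondria.

I will start with 4 nM TMRM, keep the stage at 37°C, and collect the 488 and 561 nm channels concurrently at one frame per second or faster. Each session will use independent cultures, working toward 60–200 depolarizations per condition overall.

The order of analysis matters most. TMRM alone defines my events, or I would never count the ones without flashes. I will derive a cutoff from baseline noise and log each sudden loss that recovers, entering a synchronous region only once. Only then will I look at SypHer, first to exclude focus drift and then for a rise above noise within about one frame of the drop. I should expect a peak after roughly two seconds, and I will not demand that the two signals recover together.

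Each cell gets two numbers: drops divided by minutes, and coupled drops divided by all drops. With no drops, I enter zero for the first and leave the second undefined. Fewer drops would support the draft. Normal frequency with low coupling would mean rewriting it around the pH response, with the molecular cause still open.

I also need to confirm adequate TMRM loading and SypHer range in both lines, and look for apoptotic stress, which lowers coupling early. The rescue cells get both measurements, and recovery may be incomplete.

Since labs disagree on how well this holds, my first session must test whether untreated parental cells reach about 90% coupling.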